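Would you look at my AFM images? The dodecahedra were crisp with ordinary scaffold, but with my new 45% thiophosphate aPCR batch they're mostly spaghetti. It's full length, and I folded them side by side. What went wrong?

I can't see any images here, but my best bet is that 45% phosphorothioate is too much. Wireframe folding can suffer by about 35%, while PCR still makes full-length scaffold, possibly because these linkages weaken staple binding. Remake it at 20%, using 160 µM normal and 40 µM α-thio-dNTP for each base.

To confirm, run both folds and both bare scaffolds on a cold 2% agarose gel with about 11 mM MgCl2, and look for these patterns:

- A smeared or scaffold-like thio fold means assembly failed. You can try 12, 16 and 20 mM magnesium with an overnight ramp down to 20 °C, but extra staples are unlikely to help, and less substitution is the likeliest cure.
- A scaffold band that matches the duplex PCR product, and doesn't shift with staples, means you collected double-stranded DNA. It looks like long, smooth strands by AFM. Retune the primer ratio and purify the single-stranded band, using ordinary single-stranded scaffold as your marker.
- A sharp folded band matching the control means the particles are probably breaking during deposition. Image in magnesium buffer at low force, without a water rinse or drying, or check by negative-stain TEM.

Quantify the scaffold on that gel too, because leftover nucleotides and primers inflate A260. Serum survival tends to peak around 15 to 20%, though your design may differ, so check both levels against ordinary scaffold by AFM and in serum. If you need more nuclease resistance, coat your ordinary dodecahedra with oligolysine-PEG and recheck their shape.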